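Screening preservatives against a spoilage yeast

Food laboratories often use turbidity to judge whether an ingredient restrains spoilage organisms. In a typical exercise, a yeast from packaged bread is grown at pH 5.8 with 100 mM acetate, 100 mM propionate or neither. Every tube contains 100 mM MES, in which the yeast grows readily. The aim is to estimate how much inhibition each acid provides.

Good growth in MES alone does not establish that MES leaves the acids' effects unchanged. A tolerated buffer can amplify or reverse them. The evidence is limited to phosphate and bacterial growth, so this pairing needs its own check. Prepare each acid and an acid-free control in 0, 10, 50 and 100 mM MES, all at pH 5.8. Express blank-corrected turbidity as a fraction of the control with equal MES. Adopt the lowest concentration that keeps pH within 0.2–0.3 units, and confirm that adjacent concentrations give similar fractions. Where they differ, report each with its final pH.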